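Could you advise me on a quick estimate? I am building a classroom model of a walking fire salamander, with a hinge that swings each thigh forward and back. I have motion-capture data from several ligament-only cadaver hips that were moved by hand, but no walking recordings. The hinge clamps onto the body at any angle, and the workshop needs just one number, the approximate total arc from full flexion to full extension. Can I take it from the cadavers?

In the fire salamander, total hip flexion-extension excursion during walking is similar to the total in ligament-only cadavers, although the endpoints need not match. In at least one animal, both walking endpoints read further toward extension, with the backward swing about 20° past the pooled cadaver limit. That matters when someone uses cadaver endpoints to accept or reject poses, and it calls for an alignment check before any gait is discarded or any limit is widened.

Your workshop needs only the size of the arc. Moving both endpoints by the same amount leaves their difference unchanged, and you are not testing any pose against a boundary. The ordinary calculation therefore serves you well.

Look over the cadaver records for hips that were sparsely sampled or still had muscle attached, and pool the sound ones. With extension counted as positive, subtract the smallest flexion-extension angle from the largest. Round the answer, since it is a rough guide to walking. Send that number to the workshop and have the hinge built.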